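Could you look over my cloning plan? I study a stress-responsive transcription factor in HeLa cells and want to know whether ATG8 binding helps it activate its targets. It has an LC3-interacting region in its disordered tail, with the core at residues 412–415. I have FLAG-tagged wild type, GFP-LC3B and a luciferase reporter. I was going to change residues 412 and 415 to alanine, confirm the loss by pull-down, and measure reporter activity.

Add a second construct now, deleting residues 411–420 to remove the core and its C-terminal flank. Your alanine mutant could fail with LC3B yet activate targets normally through other ATG8s.

Using lysates with well-extracted nuclei, compare both mutants with wild type against LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. Normalize recovery to input and captured bait. Accept a mutant as binding-deficient only if every wild-type interaction drops strongly, favoring the substitutions if they qualify. Run the reporter with both. Those deletion boundaries rest on limited evidence, so adjust them if binding persists.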